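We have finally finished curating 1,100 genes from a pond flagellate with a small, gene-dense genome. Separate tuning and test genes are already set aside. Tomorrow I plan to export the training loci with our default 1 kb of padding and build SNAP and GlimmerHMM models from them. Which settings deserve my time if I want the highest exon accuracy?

Training records are made by cutting out genes with adjacent DNA, which becomes each finder's example of intergenic sequence. Tune that padding first, because it can count for as much as the number of genes you curated. Your default may suit GlimmerHMM yet leave SNAP up to ten or so exon points worse off. Build both models from the same loci padded by 250, 500 and 1,000 bases per side, and keep each program's best length by exact exon scores on your tuning genes. Evidence is sparse, so check that the winners survive resampling.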